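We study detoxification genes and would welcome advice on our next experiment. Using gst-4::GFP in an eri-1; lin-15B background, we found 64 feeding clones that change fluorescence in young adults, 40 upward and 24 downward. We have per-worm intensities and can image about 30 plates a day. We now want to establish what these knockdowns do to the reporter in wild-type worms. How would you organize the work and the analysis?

Expect many effects to shrink, but plan for a separate handful that change direction, perhaps strongly. Your screening strain allows RNAi in normally resistant tissues, notably neurons, where a gene may oppose its role elsewhere. It also deepens knockdown, and severe loss can act differently from partial loss. A retest that accepts only the original direction would discard these genes as noise.

1. Run each clone in both strains on the same day, at matched stages, with independent replicates. Splitting strains across days would confound background with batch. Use two-sided tests.
2. Include empty vector and a core pathway control in every batch. Here, skn-1 RNAi should lower the reporter in both strains.
3. Calculate effect = log2(knockdown signal / that strain's empty-vector signal), with confidence intervals.
4. Plot wild type against the enhanced strain, adding the identity line and both zero axes. Examine the quadrants where signs disagree, however good the correlation.
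5. Label hits retained, weakened, unresolved or reversed. Reserve the last label for intervals on opposite sides of zero, and confirm those hits with fresh cultures.
6. Look through their images for arrest, small size or gut damage, which could alter fluorescence indirectly.
7. Feed the enhanced strain each reversed clone serially diluted with empty-vector bacteria. If milder knockdown gives the wild-type direction, depth is the likely cause. If it does not, compare gut-restricted with neuronal knockdown to see whether the tissues pull opposite ways.
8. Check a mutant allele or tissue-specific rescue before naming any reversed gene an activator or repressor.

For budgeting, allow follow-up on roughly one hit in twenty, possibly more. That figure rests on slim evidence from a different readout, and both mechanisms remain untested. The enhancer mutations' own physiology could also contribute. Treat these steps as reasoned checks, and let your paired retest supply the real rate.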